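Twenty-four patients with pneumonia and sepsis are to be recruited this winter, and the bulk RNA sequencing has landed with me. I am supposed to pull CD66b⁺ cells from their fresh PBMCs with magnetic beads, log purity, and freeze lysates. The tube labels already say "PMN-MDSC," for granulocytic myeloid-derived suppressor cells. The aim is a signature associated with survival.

Those labels assume more than CD66b purity can tell me. The positive gate could hold both CD66b-high granulocytes and CD66b-low CD14⁺CD15⁻ cells resembling monocytic MDSCs, so my survival signature might just reflect monocyte content. The evidence is slim on how large that share gets. Before freezing anything, I will stain each preparation for CD14 alongside CD66b and count both populations among live singlets, with monocytes inside the scatter gate. Then I will either sort the CD66b-high CD14⁻ cells or relabel the tubes as CD66b⁺ cells, giving both proportions.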